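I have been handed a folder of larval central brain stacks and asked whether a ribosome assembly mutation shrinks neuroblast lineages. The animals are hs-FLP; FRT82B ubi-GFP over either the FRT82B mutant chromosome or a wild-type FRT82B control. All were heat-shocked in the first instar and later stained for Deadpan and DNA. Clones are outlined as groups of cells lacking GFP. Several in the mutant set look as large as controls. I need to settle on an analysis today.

Before trusting those large clones, I should ask what the label says about genotype. Normal-looking lineages in the central brain would worry me if they had been identified by relief of GAL80 repression. Neuroblasts there can shut down an intact tub-GAL80 and hand that state on, giving labeled progeny that are still heterozygous.

These genotypes contain no GAL80 at all. GFP comes straight from a ubiquitin promoter on the arm carrying the wild-type allele, and clones are recognized by losing it. That is already a readout independent of GAL4, so there is no GAL80 background for me to measure or correct.

I can do the ordinary analysis. I will code the filenames, find each GFP-negative lineage with a Deadpan-positive neuroblast, and count its nuclei in the DNA channel. Then I will compare mutant and control clones of the same lineage type and age, allowing for clones that share a brain. The large ones stay in as part of the mutant distribution, and I will plot every clone alongside the estimated difference and its confidence interval.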